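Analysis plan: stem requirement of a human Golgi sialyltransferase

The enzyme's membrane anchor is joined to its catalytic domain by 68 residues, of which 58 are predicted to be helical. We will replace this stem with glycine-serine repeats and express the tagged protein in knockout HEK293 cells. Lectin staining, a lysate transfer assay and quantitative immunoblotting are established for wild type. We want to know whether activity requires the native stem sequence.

**Constructs.** We will order linkers of 5, 35 and 68 residues together. The 68-residue linker alone would not control for length, because a helix spans about 1.5 Å per residue and an extended chain about 3.5 Å. Excess length can cost activity, just as insufficient length can.

Our leading candidate is the intermediate, estimated as (1.5 × 58 helical residues ÷ 3.5) + 10 nonhelical residues, or about 35. This estimate is unvalidated and matches only maximum reach, so we are bracketing it.

**Measurements.** Alongside wild type, we will measure cellular product and lysate activity divided by enzyme abundance, counting cleaved forms likely to contain the entire catalytic domain. Organelle staining will show whether weak constructs remain in the endoplasmic reticulum.

**Decision rule.** The best-performing linker determines our conclusion. If any one rescues fully, we will report the sequence as unnecessary for activity under these expression conditions, even if both others fail. If none does, we will test lengths around the best before interpreting the loss. Claims about stability or assembly will require separate experiments.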